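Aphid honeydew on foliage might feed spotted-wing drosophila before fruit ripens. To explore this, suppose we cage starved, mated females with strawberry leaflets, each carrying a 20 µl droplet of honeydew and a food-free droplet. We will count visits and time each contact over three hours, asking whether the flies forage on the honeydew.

The customary design uses one blank, water or agar, and wrongly assumes that either would serve equally. Hungry laboratory females visit plain agar at least five times as often as water and spend over ten times as long on it, for reasons still unsettled. Even food can fail to stand out beside it.

Set up about eight cages each of honeydew against agar, honeydew against water, and agar against water, replenishing the water throughout. If the blanks attract similar attention, retain water. If they lead to different conclusions about honeydew, report both.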